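A cell line with many integrated HPV copies can carry two arrangements: an array alternating viral and host DNA, and a virus-only tandem array. This happens even when sequencing shows one major breakpoint pair, interphase FISH shows one prominent focus, and viral and flanking host copy numbers match. Those signs therefore do not justify assigning every copy to the mapped array.

One untested explanation is that a virus-only array escapes detection because it has just two host junctions and its FISH signal is faint or merged with another. Alternatively, only a minority of cells may carry it.

To detect these arrays, use fiber-FISH, which shows probes along stretched DNA molecules. Per 20 µL hybridization, use 500 ng of viral probe or, for two colors, 200 ng of 8 kb viral probe and 620 ng of 25 kb flanking probe. Counterstain the DNA and score all virus-positive fibers, including those without flanking signal. Alternating arrays give spaced viral signals, whereas virus-only arrays give long, continuous ones. Fibers often break within arrays, and the method gives neither a virus-only array's location nor its share of copies or cells.

Before assigning copy number to an array, run a Southern blot of the sequenced passage with a full-length viral probe and a diluted viral standard. Digest separately with a non-cutter enzyme, to reveal episomes, and a single-cutter whose predicted junction bands differ from viral genome length. A genome-length band indicates head-to-tail repeats or episomes, so credit the alternating repeats with only their junction bands' share of the signal. If those bands carry almost everything, assign nearly all copies there, although minor virus-only arrays can remain.

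This split is an approximate culture average. It shows neither where the other copies lie nor which cells carry them.

Coexisting arrangements are established in related HPV16 subclones of the cervical line W12, and should not be assumed absent elsewhere. The mapped array can hold nearly all copies although about a third of virus-positive fibers are virus-only. Conversely, most copies can lie in virus-only arrays even when viral copy number only slightly exceeds flanking amplification.

Direct assignment remains right for a confirmed single-copy integrant with both junctions mapped, and for reads spanning a unique virus-host junction. Calibrated qPCR or read depth is enough for average copies per cell. Before assigning multiple copies to one array, identify the arrangements by fiber-FISH and estimate their shares by Southern blot.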